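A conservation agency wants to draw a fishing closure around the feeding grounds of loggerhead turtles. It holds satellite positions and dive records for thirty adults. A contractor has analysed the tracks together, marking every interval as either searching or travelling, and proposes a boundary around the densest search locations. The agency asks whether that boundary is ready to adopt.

Compare pooled two-state and three-state hidden Markov models before drawing any boundary.

**What could the present map miss?** With only one search state, loose searching around patches can be labelled transit, leaving the grounds of widely searching turtles unprotected.

**When is the third state justified?** Keep it if mapped tracks separate coherently into focused search, broad search and fast, straight transit. Otherwise, retain two.

**What should the closure then cover?** If three states hold, base it on both search states and check which turtles gain coverage. These remain putative feeding grounds until feeding is observed.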